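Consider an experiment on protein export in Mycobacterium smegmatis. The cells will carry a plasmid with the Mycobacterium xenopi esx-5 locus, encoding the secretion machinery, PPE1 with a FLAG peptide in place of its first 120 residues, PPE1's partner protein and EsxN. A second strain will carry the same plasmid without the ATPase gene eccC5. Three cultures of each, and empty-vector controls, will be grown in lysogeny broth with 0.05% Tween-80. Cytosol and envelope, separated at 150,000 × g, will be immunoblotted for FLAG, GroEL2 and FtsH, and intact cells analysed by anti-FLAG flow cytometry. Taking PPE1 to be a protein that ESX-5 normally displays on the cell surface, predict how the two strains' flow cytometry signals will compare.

Anti-FLAG staining of intact cells requires the tagged protein to cross the envelope and expose its epitope. For an export-competent PPE1, the complete locus should give a signal that disappears without EccC5. The prediction therefore depends on whether this construct remains a substrate.

A short added tag might be tolerated, but here FLAG replaces 120 residues. The conserved N-terminal PPE domain is only about 180 residues long. Its helices pair with the PE partner, and its WxG motif lies beside the partner's YxxxD/E motif to form the composite secretion signal. The replacement removes about two thirds of that domain, including the WxG motif and much of the partner-binding surface. Supplying the partner cannot compensate for a missing binding site. Export would require an unusual route independent of this domain, so the truncated protein will most likely remain inside, aggregate or be degraded, even with working machinery.

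Fractionation could disguise that failure. Aggregates and protein associated with the inner membrane both sediment at 150,000 × g, so an envelope FLAG band could appear alongside perfectly clean GroEL2 and FtsH controls. Such a band would not demonstrate surface exposure.

Both strains should therefore give similar, low flow cytometry signals, close to the empty-vector background. That result would say nothing about whether native PPE1 needs EccC5. To test this, retain full-length PPE1 and place FLAG at the C terminus or a permissive site outside the PPE domain, confirm expression, exclude permeable cells, and check EsxN secretion as evidence of an active system. Only with an exported, accessible tag should the complete-locus strain stain more brightly than the eccC5 deletion.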